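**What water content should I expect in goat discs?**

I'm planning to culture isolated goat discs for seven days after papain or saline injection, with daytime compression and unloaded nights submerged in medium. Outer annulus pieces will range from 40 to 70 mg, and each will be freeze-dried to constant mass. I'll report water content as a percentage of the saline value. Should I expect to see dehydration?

**Best answer**

Most people would query the uneven piece sizes, but drying each to constant mass takes care of incomplete drying. I'd look at what you are calling 100%. Dividing by a quantity builds its behaviour into your answer. With quartz sensors, for instance, energy loss is divided by frequency shift, but for tethered particles the divisor grows faster, so samples that merely bind more seem to dissipate less.

The physics is different, but your divisor may grow too, since the saline discs have a week in which to absorb medium. You could get under 100% with no water lost.

In bovine discs, control outer annulus can become wetter than fresh tissue, making papain-treated discs look dry at nearly native hydration. Findings vary between labs, and goats need their own check. Pilot fresh against saline discs, then include randomized day 0 discs from every animal, washed identically and sampled at dissection. Compare each cultured group with those, and reserve "dehydration" for a drop below day 0.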